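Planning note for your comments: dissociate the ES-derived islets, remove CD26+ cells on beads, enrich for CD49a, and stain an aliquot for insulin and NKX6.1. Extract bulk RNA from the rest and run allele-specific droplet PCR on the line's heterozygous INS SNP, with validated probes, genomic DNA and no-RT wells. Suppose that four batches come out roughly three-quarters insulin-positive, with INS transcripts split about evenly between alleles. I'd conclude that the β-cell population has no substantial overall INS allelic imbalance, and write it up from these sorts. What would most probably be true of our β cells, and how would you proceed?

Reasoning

What does an even split in bulk RNA tell me? It gives the allele ratio across all the INS transcripts in the tube. Could individual cells favor one allele or the other and cancel out? They could. But your claim concerns overall imbalance in the population, so it would still hold.

Could the insulin-negative quarter hide a skew? I don't see how. Those cells should supply very little INS message compared with β cells. What about cells making both insulin and glucagon? They are common in these cultures, but CD26 depletion should reduce them. The remainder would need abundant INS and an opposite skew of just the right size. That seems remote across four batches.

Could the sort select an unusual set of β cells? It may favor the more differentiated ones. Yet it acts on surface proteins, and I know of no link between either marker and which INS allele a cell uses. CD49a also marks stem cell derived β cells broadly, so I expect a fair sample.

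Does imprinting change my expectation? INS lies beside the imprinted IGF2 and H19 region, and imprints can drift in ES culture. That might matter for a claim about donor islets. Here you are measuring the line you want to describe.

Could the assay manufacture balance? Contaminating DNA would pull the ratio toward even, but the no-RT wells would reveal it, and INS message should swamp it anyway. Validated probes and genomic DNA cover allele bias. Overloaded droplets would be obvious from the lack of negatives.

So I think it very likely that your β cells, taken together, express both INS alleles about equally. I would go ahead and write it up from these four sorts, with the population conclusion worded as you have it.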